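Can a slower enzyme make more product? In microbes engineered to convert an acid into an alcohol, it sometimes does, possibly because a fast enzyme floods the cell with a damaging intermediate. More generally, strengthening a helpful step can bring costs that outgrow the gain.

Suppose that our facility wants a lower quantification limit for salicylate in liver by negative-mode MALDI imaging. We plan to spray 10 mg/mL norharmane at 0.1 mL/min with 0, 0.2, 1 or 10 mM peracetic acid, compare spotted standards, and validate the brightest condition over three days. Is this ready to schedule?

The final jump is large enough for a benefit to appear and reverse unobserved. Oxidant dose is our equivalent of enzyme speed, although its penalty probably involves coarse, uneven crystals. In this recipe, 1 mM achieves little, about 5 mM roughly doubles signal, and 10 mM is worse than nothing. We would validate a needlessly insensitive assay. Enzyme candidates can be spread widely, but this narrow window needs close spacing:

1. Dry triplicate droplets of 1 mM salicylate on untreated liver.
2. Spray with 0, 2, 3.5, 5 and 7 mM additive.
3. Compare intensities at m/z 137.02 directly, since an internal-standard ratio cancels the gain.
4. Inspect crystals on the tissue by polarized light.
5. Validate a finely, evenly coated condition whose gain exceeds scatter, resolving ties downward.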